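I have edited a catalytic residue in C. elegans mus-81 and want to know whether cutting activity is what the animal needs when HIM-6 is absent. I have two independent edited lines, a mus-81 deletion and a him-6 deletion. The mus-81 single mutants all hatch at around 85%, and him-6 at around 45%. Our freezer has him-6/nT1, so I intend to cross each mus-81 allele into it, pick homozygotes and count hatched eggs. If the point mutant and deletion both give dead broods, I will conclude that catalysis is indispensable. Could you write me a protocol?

The most important change is to balance mus-81 over hT2 and leave nT1 out. A parental balancer can affect the apparent viability of homozygotes that no longer carry it. Expect mus-81; him-6 from nT1 stocks to give no viable progeny, against roughly 15–20% from hT2 stocks. Your design could make catalysis look indispensable and hide differences between alleles, however many eggs you counted.

1. Outcross every mutation at least four times.
2. Build mus-81/hT2; him-6 for each allele, using GFP-marked hT2 and keeping him-6 homozygous. Confirm the genotypes and freeze promptly, because him-6 destabilizes the genome.
3. Single non-green L4 hermaphrodites from green mothers. Use only this first homozygous generation, as viability fluctuates later.
4. Transfer the mothers daily, count their eggs and score hatching a day or so later. Divide hatched eggs by eggs laid, and run wild type and single mutants alongside.
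5. Multiply the single-mutant fractions. Your figures predict 0.85 × 0.45, or about 38%. A value clearly below that is a synthetic reduction. If the point mutant falls as far as the deletion, that supports a role for catalysis, provided the edited protein is present at normal levels.
6. Separately, try to grow each double homozygote without a balancer for several generations, and genotype the survivors. A continuing line is direct evidence against complete lethality.
7. Compare both edited lines, and add a second deletion allele, to make a background suppressor less likely.
8. If nothing hatches, rebuild with another balancer or genotype offspring of unbalanced heterozygotes. Until then, report the zero for that stock only, naming its balancer as a possible contributor. If routes disagree, give both and favor the one backed by propagation and a second allele.

The cause of the nT1 discrepancy is unknown, direct evidence is limited, and background effects are not fully excluded. Nor is hT2 guaranteed to be neutral, so keep steps 6 and 7.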